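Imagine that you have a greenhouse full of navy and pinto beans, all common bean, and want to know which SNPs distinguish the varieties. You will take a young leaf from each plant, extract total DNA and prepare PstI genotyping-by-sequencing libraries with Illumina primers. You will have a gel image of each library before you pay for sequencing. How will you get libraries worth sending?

These libraries arise by cutting DNA, ligating adapters and amplifying, and a ground leaf contributes three genomes to that process. One of them, the mitochondrial genome, can give a dominant product of about 90 bp. Purified nuclear and chloroplast DNA don't give it. You will be tempted to call it dimer, but you could replace every reagent and still have its template in your sample.

The likeliest account is that the primers partly anneal to mitochondrial DNA. A short mitochondrial fragment carrying adapters is still possible, although the size argues against it.

So look at your gel before any size selection. If there is no dominant short band, carry on. If a PCR without template gives an equally strong band of that size, pursue primer dimer or contamination. If that PCR is clean but adapter-only and lambda libraries both match your band, titrate adapters and clean up. When the band needs bean DNA, take three steps.

First, deplete the organelle DNA. Take up ground leaf in 800 μl of 100 mM Tris-HCl at pH 8, 50 mM NaCl, 0.5% Triton X-100 and 1% β-mercaptoethanol. The detergent is meant to release organelle DNA into the liquid. Spin at 200 g for 10 minutes, discard that liquid, and extract from the pellet.

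Second, use two-step PCR, making sure your primers are long enough to anneal at 72°C. Start with 2 minutes at 95°C. Run 24 cycles of 20 seconds at 95°C and 20 seconds at 72°C, and finish with 5 minutes at 72°C. These two changes together suppress the product. How much each contributes is unsettled, so do both.

Third, look for the band again, and as a further safeguard run the pool on 2.5% agarose. Recover the fragments from 200 to 500 bp, and send those for sequencing.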